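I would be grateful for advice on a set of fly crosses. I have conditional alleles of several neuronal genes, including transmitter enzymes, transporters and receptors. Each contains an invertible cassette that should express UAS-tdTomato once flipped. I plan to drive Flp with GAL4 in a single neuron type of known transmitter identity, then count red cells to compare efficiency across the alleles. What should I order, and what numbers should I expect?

Expect the answer to depend on whether your neuron expresses each host gene. Despite having its own UAS, an inserted reporter can be entirely dark where the surrounding locus is off, so a simple ranking could make good alleles look inefficient.

Check expression gene by gene before crossing. Workable pairings usually label about 70–95% of cells. Genes for a transmitter your neuron does not use may label none. Judge receptors from transcripts or staining, since a cholinergic cell can still express a GABA receptor.

Order a broad driver such as nSyb-GAL4, an independent UAS-GFP and an allele known to label your neuron. Test every expected or observed dark allele with the broad driver and UAS-Flp, looking for a pattern characteristic of that locus. Darkness there suggests a stock or crossing problem. Failure of the known allele suggests your driver, Flp or staining.

Report double-positive cells over GFP-positive cells per brain as minimum inversion, keeping zeros when both controls work. Silencing is a thinly tested explanation, so use orientation-specific PCR on sorted cells if you need the true state of dark cassettes.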